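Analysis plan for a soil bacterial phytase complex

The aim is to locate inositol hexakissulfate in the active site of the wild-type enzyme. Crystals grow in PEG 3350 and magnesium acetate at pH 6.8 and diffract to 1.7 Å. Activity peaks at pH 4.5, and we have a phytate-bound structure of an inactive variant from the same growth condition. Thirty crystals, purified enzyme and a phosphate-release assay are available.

Inhibition data will set the soaking pH. Neither the activity peak nor the phytate structure establishes where the analogue binds. Its potency can fall roughly a hundredfold across 2.5 pH units, leaving mother-liquor soaks empty.

We will measure IC50 and Km from pH 6.8 down to 2.5, holding phytate concentration [S] fixed for the inhibition curves. Assuming competition, Ki = IC50/(1 + [S]/Km), and [L]/([L] + Ki) gives best-case occupancy at inhibitor concentration [L].

Crystals will move to the most inhibitory pH they withstand, with inhibitor near saturation. If that is pH 3.0, we will start with 10–25 minutes at 16 °C in fresh 0.6 M glycine, 20% PEG 3350, 20% glycerol and 9 mM inhibitor. Cryoprotection will change only PEG and glycerol, to 22% and 30%. This recipe has limited support, so we will first check diffraction on spare crystals.

Acceptance requires omit density for the whole ligand, oriented by its axial substituent. An empty site will prompt a review of pH before longer soaks.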